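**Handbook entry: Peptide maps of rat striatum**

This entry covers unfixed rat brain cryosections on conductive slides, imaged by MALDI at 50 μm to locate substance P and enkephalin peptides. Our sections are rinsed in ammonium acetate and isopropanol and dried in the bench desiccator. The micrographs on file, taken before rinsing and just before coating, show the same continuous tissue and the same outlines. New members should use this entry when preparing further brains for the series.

The usual approach is to let the rinse evaporate, and its flaw is that the receding liquid exerts capillary stress. In fragile, unfixed specimens such as planarians, this is the likely reason that sections crack, and it justifies transferring them wet into a critical point dryer. Our micrographs show that these brain sections come through evaporation intact. There is no damage for that extra step to prevent, so use the desiccator as usual.

1. Photograph the mounted section. This records any cutting marks and gives you an outline for aligning the ion images.
2. Immerse it for 10 s in ice-cold 150 mM ammonium acetate. A brief, cold rinse removes interfering material while giving peptides little time to move.
3. Transfer it immediately to pure isopropanol for 30 s. The alcohol displaces water and removes some lipid.
4. Drain the slide and leave it in the desiccator until fully dry. Leftover liquid can spread peptides and make the coating uneven.
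5. Take the second photograph. This routine check catches sections that were scratched or lifted during handling.
6. Deposit about 0.2 mg/cm² of α-cyano-4-hydroxycinnamic acid by sublimation. Coating without solvent helps to keep peptides in place.
7. Put the slide in a humidity chamber with 1 ml of 5% acetic acid for 225 s at 85 °C. The vapor improves extraction of peptides into the matrix.
8. Calibrate and acquire at 50 μm, including a margin of bare slide. The margin reveals any signal that has spread outside the tissue.
9. Compare the maps with a nuclear-stained neighboring section. Known peptides should fall in their expected anatomical regions before you interpret unfamiliar ones.

Use the same timings for every brain so that the series remains comparable.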